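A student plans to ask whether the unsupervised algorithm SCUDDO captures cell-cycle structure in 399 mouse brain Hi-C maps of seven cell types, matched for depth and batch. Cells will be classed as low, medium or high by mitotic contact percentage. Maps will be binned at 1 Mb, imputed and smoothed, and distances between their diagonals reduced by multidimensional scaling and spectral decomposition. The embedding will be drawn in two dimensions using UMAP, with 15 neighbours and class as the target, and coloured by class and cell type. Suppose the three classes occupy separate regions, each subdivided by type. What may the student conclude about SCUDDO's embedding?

The student cannot conclude from this plot that SCUDDO's embedding separates the cell-cycle classes.

SCUDDO is unsupervised, but giving UMAP the class as its target makes the projection supervised. UMAP then weakens links between neighbours with different labels, drawing each class together and away from the others. Three separate regions could appear even if the classes were thoroughly mixed in SCUDDO's embedding, and shuffled labels could produce a similar picture.

The subdivision by cell type is more informative, because those labels were not supplied and depth and batch were matched. It suggests that the embedding carries cell-type information.

The student should rerun UMAP without a target and apply the colours afterwards. The stronger test is to work directly in SCUDDO's embedding, asking whether nearest neighbours share a class more often than they do when class labels are shuffled within each cell type. Cell-cycle structure may well be present, since mitotic contacts alter the diagonals being compared, but that test is needed to establish it.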